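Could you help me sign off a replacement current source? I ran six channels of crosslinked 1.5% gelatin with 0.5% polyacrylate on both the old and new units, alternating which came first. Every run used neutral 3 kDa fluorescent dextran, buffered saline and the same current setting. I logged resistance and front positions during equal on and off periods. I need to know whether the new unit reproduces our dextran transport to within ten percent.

A straightforward paired comparison will answer this. Extra tracer sizes matter when you rank different gels and apply the ranking to another molecule. Increasing size can cut mobility by around half in dilute gelatin while boosting it in an anionic blend, shifting the ranking's margin severalfold. That behaviour is not settled across laboratories, so verify it with small and large dextrans if you ever compare recipes.

Your two units drove the same molecule through the same channels, so any size effect is identical on both sides.

Calculate v_on − v_off for each run, then divide the new unit's value by the old unit's for each channel. Compare these speeds directly, because an error in delivered current is something you want to detect. Confirm that resistance stayed steady within each pair, since a rise could reflect polyacrylate leaving the gel.

Average the six ratios and calculate a confidence interval. Accept the replacement if the interval lies between 0.90 and 1.10. Your single tracer is enough.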